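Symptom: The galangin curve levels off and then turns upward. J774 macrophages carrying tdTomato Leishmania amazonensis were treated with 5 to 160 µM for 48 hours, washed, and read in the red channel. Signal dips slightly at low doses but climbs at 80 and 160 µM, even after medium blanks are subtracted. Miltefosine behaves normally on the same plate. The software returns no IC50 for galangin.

Likely cause: At tens of micromolar, flavonol aglycones can add red background that passes for living parasites. Cell-associated compound is the suspected source, though this is unproven. Extra washing and subtraction may leave it intact, and a good miltefosine curve validates only the reporter.

Remedy: Get the IC50 from stained amastigotes.

1. Repeat the doses and vehicle on infected chamber slides.
2. Fix, stain with Giemsa, and score 200–500 macrophages per culture under oil immersion.
3. Multiply percent infected by mean amastigotes per infected cell to get the infection index.
4. Calculate inhibition as 100 × (1 − treated index/vehicle index), and fit by nonlinear regression.

To salvage plate readings, measure washed, uninfected macrophages treated at each dose, since the threshold depends on your cells and filters. Reject doses where their background exceeds vehicle variation or infected signal climbs. Fit the remaining background-corrected data only if they bracket 50% inhibition.

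Also measure 48-hour macrophage toxicity. A CC50/IC50 near 1 means host damage could explain the effect.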